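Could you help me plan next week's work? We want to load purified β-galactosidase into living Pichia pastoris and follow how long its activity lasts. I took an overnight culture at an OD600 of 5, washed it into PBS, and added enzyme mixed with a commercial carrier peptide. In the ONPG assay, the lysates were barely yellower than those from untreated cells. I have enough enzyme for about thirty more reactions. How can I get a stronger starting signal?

Most people would first digest the wall, since a 465 kDa tetramer seems too big to pass. Leave it on. With the peptide Xfect, intact Saccharomyces cerevisiae and Candida utilis acquire about as much activity as spheroplasts, so digestion may only make your cells fragile. Buffer and culture age are better targets, although the conditions below come from C. utilis and need checking in Pichia.

Dilute your culture into YPD and harvest below an OD600 of 1. Wash and resuspend at 4 × 10⁷ cells per mL in 10 mM MES, pH 6.0, without salt. Complex 4–5 µg of enzyme with Xfect for 30 minutes at room temperature, then give it to the cells for an hour at 30°C.

Compare MES with PBS at early and mid-log phase, including peptide-free controls. Before lysis, wash with PBS, strip surface enzyme with 1% trypsin for five minutes at 37°C, and wash again. Rank the conditions by OD420/(minutes × assay volume in mL × OD600). Also assay free enzyme in both buffers, so that you do not mistake better activity for better delivery.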